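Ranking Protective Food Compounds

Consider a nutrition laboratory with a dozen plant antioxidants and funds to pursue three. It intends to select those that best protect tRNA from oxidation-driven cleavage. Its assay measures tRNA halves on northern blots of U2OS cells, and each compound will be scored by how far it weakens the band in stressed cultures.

The customary stressor is arsenite, but even the antioxidant N-acetylcysteine fails to block its cleavage, so useful compounds could score as inactive. Challenge the cells instead with 100 µM menadione for 2 hours, using 5 mM N-acetylcysteine as the fully protected control. Menadione gives strong bands by combining RNase release from RNH1 with oxidative inhibition of RTCB ligase. Arsenite achieves only the former, and peroxide only the latter. Because the literature is divided, verify this control before ranking anything. Include a non-thiol antioxidant, as thiols can trap menadione directly.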